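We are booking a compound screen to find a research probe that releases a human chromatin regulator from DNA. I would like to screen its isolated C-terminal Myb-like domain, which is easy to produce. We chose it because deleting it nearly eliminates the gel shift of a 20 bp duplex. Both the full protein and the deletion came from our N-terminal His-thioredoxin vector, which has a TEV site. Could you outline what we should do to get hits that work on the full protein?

Your biggest risk is the choice of target. Blocking this domain will release the protein only if the remainder cannot hold DNA, and your gel has not established that. Thioredoxin may be hindering another contact. The full protein could tolerate this while the deletion could not, so the very same tag would exaggerate the domain's importance. You could then find excellent domain inhibitors that leave the natural protein bound.

Do the following before paying for the screen.

1. Look for predicted DNA contacts along the whole chain, particularly near the tagged end.
2. Treat both proteins with TEV, then clear out the protease, released tag and undigested fusion. This is the decisive step. If they will not cleave, prepare a C-terminally tagged pair to compare with your present pair.
3. Run replicate concentration series for both pairs with approximately 1 nM labelled DNA at 20, 40 and 60 bp. Keep the buffer and GC content alike. A domain can seem dispensable on short DNA yet matter when there is room for several contacts.
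4. Fit the dissociation constants and take R = KD(deletion)/KD(full) for each pair and length. Next take Q = R(tagged)/R(untagged). When Q lies outside replicate error of one, the tag is influencing your answer, and you should plan around the untagged values.
5. Measure oligomerization, for example by size exclusion with light scattering. If the domain holds a dimer together, deleting it and blocking its DNA contacts may have different effects.
6. Confirm chromatin association in cells using antibody detection of untagged proteins, or using both fusion orientations for each protein.

If the deletion fails to bind throughout, and the isolated domain binds DNA itself, your proposed screen is reasonable. If substantial binding survives, screen the untagged full protein on a longer duplex instead. Use that assay to confirm hits in either case.

There is too little evidence to say how commonly tags mislead in this way, but your TEV site makes it cheap to find out for this protein.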